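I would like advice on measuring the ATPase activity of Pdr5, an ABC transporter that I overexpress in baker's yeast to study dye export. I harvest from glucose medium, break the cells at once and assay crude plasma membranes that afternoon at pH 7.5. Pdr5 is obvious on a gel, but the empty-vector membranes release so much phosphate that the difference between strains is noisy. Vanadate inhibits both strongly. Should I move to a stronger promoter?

Your membranes are fresh and come from glucose-fed cells, which is just the handling that keeps the proton pump Pma1 most active. It responds to vanadate too and probably dominates your control. Starvation cuts its activity by around 80% and frozen storage by around half, so combine them before changing promoters.

1. Hold both strains in ice-cold water for an hour before lysis.
2. Prepare membranes with 20% glycerol, reserving samples for protein assays and gels.
3. Store both at −20 °C for the same period, about a week, and thaw once. Matching matters because the transporter itself may lose up to half its activity.
4. Assay replicates without inhibitor, with 400 µM vanadate and with 40 µM oligomycin.
5. Subtract the empty-vector activity from that of the overexpressing strain.

Some vanadate-sensitive activity will remain in the control. If oligomycin removes an equal amount, within scatter, Pma1 is undetectable, although that does not prove complete inactivation. Support for this treatment comes from one lineage, so check your control membranes before and after storage.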